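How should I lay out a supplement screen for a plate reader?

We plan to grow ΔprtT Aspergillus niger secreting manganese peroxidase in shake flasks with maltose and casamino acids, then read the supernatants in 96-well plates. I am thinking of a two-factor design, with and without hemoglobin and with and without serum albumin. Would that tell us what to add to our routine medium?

Best answer: Add soy protein at 5 g/L. In a ΔprtT strain under these conditions, it matches or beats 2.5 g/L hemoglobin without supplying heme, as does 7.5 g/L skim milk. Albumin gives about half hemoglobin's activity, so your design could falsely suggest a heme shortage.

Results differ between labs, so compare triplicate flasks with nothing, filtered hemoglobin, soy, fresh unautoclaved hemin (500 mg/L), and soy plus hemin. Subtract wells from the untransformed host in each medium. Adopt soy if it keeps up with hemoglobin, adding hemin only if that helps further. Otherwise, take the best performer.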